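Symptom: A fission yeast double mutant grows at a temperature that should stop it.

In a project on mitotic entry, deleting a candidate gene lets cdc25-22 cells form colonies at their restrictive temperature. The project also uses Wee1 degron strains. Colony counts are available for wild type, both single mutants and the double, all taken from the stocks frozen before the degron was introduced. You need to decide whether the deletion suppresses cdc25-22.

Compare the double mutant directly with the cdc25-22 single mutant plated alongside it. For each culture, divide the colony count at the restrictive temperature by that at the permissive temperature, correcting for dilution. Then subtract the single mutant's surviving fraction from the double's, and estimate uncertainty across independent cultures.

This comparison needs extra controls when the scored cells carry a tag on a pathway regulator. Even an uninduced degron can lower a protein enough to rescue a mutant while sparing wild type, and reduced Wee1 would be a plausible suppressor of cdc25-22. Your counts, however, come from stocks that predate the tagging. Their Wee1 is native, so there is no reason to measure tagged protein or rebuild strains for this conclusion.

Finish with the routine checks. Use the wild type and the deletion alone to spot general growth effects, confirm that the double still carries cdc25-22, and test an independent isolate or add the deleted gene back. If the gain in survival is reproducible and follows the deletion, report suppression.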